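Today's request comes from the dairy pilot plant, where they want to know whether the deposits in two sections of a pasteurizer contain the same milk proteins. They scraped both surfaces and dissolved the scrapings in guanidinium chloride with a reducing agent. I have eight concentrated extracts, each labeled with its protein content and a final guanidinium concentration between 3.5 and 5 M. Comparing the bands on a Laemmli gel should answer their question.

An ordinary run would suffer because guanidinium precipitates SDS, but I can still skip cleanup. I'll dilute everything to 3 M so the lanes match, correct the loads, boil with one part 5× Laemmli buffer per four parts sample, and load immediately. I'll use 80 V until the wells show precipitate and the dye is within the stacking gel. Then, with the power disconnected, I'll flush the wells and replace the running buffer to remove solids and salt before continuing. Evidence is sparse, so I'll check familiar proteins with and without guanidinium in separated lanes.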